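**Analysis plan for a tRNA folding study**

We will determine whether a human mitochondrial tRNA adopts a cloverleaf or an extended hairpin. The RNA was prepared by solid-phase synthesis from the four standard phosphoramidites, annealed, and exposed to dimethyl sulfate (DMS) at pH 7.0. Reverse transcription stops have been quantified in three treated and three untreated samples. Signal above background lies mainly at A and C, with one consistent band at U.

The natural first choice is to fold with A and C restraints, and we will do so. Had the tRNA come from cells, its reactive U might have been pseudouridine, an inconsistently observed association that readers should verify in cellular samples by CMCT carbodiimide mapping. Synthesis from standard building blocks excludes that cause, so no such mapping is planned. We will enter G and U as missing for folding, compare the two models, and display the U band separately as an ordinary uridine whose surroundings may favor reaction.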